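Heat cells treated with the inhibitor GSK′872, and their RIPK3 kinase drops out of solution just as it does without drug. Such overlapping curves usually get read as no binding, yet the compound binds and inhibits the purified enzyme. Why the expected stabilisation fails to appear is unknown.

Likewise, patient fibroblasts can hold a normal amount of the copper transporter ATP7A and show almost no antibody staining. The protein must be concentrated in the Golgi to rise above background. In each case, a molecule has to be there and do something else besides before it registers.

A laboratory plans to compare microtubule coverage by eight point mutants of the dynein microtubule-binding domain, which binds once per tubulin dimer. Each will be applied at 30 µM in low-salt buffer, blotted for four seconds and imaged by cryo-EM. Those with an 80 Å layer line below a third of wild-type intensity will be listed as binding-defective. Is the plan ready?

The rejection rule asks two things of each mutant while claiming to test one, and such rules turn some true positives into negatives. Binding is the property sought, and holding a uniform position is the counterpart of heat stabilisation or Golgi concentration. A domain that coats the lattice but rocks on it would be wrongly listed. This can happen with mutant kinesin. For dynein it is a suspicion, which a direct measure of bound protein should settle.

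The plan therefore needs amending, because the layer line depends on order as well as occupancy. Include bare and saturated wild-type grids, average segments in real space without choosing them by appearance, and judge coverage from total density outside the wall. A weak line with substantial density means disordered decoration. Very mobile domains may fade even from averages, much as dispersed ATP7A fades from view, so test discordant mutants and doubtful rejections by co-sedimentation in the imaging buffer, with and without microtubules.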